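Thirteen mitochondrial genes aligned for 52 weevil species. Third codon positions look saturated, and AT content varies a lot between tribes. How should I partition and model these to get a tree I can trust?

I'd base the main tree on amino acids, check it against first and second codon positions, and trust the clades that survive both. Your bigger danger is tribes grouping by shared AT content, which partitioning alone won't fix because standard models assume the same composition across lineages.

Align each gene by translation with the invertebrate mitochondrial code, check for frameshifts, and trim ambiguous regions as whole codons. In IQ-TREE, start the protein analysis with 13 gene partitions and use -m MFP+MERGE -B 1000 -alrt 1000, supplying the partitions with -p and making sure mtART, mtInv and mtZOA are candidates. For nucleotides, drop third positions and let the same procedure merge the 26 gene-by-position partitions. Starting by gene matters because ND1, ND4, ND4L and ND5 lie on the opposite strand and have different skews.

Then run the proteins under CAT+GTR in PhyloBayes, which resists long-branch attraction better and is the result I'd favour at conflicting deep nodes. Use at least two chains, aiming for maxdiff below 0.1 and effective sizes above 300. AT bias also affects amino acids, and CAT handles variation among sites rather than lineages, so run the posterior predictive composition test. If it fails, repeat without the most biased taxa, or try a branch-heterogeneous model in P4.

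Third positions can still help among close relatives. If the tips are poorly resolved, restore them with RY coding, which removes much of the AT bias. It's also worth running all positions unrecoded and plotting AT content beside the tips, since groups of similar composition that appear only there are probably artefacts. Use several close outgroups and check that removing them leaves the ingroup unchanged.

I'd believe nodes with ultrafast bootstrap of at least 95 and SH-aLRT of at least 80 that hold across treatments, and report the others as unresolved. These genes are all one locus, so any surprising tribal relationship needs nuclear support, such as UCEs.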